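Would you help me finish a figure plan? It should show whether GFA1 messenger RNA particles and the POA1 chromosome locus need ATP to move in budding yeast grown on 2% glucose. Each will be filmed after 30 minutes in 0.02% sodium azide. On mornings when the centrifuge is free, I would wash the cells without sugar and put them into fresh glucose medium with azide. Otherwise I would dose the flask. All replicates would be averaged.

Your average would depend on the centrifuge schedule. In glucose-grown budding yeast, dosing the flask slows both reporters about twice as much as giving that dose after a sugar-free wash. Unequal acidification inside the cells is one possible reason. Book the centrifuge and wash every replicate, including a no-azide control from the same culture. Calculate slowing as 1 − K(treated)/K(control), where K is the effective diffusion coefficient. Azide also acidifies washed cells, so slowing alone cannot prove an ATP requirement. Label the figure as a response to azide, and give the exact handling in its legend.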